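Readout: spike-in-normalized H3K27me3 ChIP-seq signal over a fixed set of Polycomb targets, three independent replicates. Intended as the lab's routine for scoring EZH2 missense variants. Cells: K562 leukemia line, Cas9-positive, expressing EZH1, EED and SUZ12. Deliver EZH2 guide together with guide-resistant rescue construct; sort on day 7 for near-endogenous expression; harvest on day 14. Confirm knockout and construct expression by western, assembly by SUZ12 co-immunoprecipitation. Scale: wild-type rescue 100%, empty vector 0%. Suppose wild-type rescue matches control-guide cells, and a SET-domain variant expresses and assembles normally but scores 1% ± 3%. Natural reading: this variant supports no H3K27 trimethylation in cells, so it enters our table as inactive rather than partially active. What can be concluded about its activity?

The score measures H3K27me3 at the selected targets relative to empty-vector cells. Reading zero as inactivity requires the background methylation to be the same with and without the variant.

Wild-type rescue matches control-guide cells, so the construct and timing support restoration. Normal expression and assembly exclude simple absence of the variant complex, and spike-in normalization preserves global differences. Two weeks of roughly daily division should also dilute away most pre-existing mark.

The remaining source of new mark is EZH1. In empty-vector cells, it has access to EED and SUZ12 without competition from EZH2 and can maintain some H3K27me3, particularly at strong Polycomb targets. Thus 0% represents whatever EZH1 sustains under those conditions, plus any contribution from unedited cells.

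A variant that assembles normally takes up those same partners and may also compete for target sites. It can therefore reduce the EZH1 contribution, so a completely inactive protein could score below zero.

For illustration, let wild-type rescue give 100 raw units and empty vector 20. If an assembled variant cuts the EZH1 contribution to 5, a dead enzyme scores about −19%. A variant supplying 16 units of its own brings the total to 21 and scores about 1%. If EZH1 instead contributes almost nothing, that same score means near inactivity. Neither the small error nor the co-immunoprecipitation distinguishes these cases.

The supported conclusion is that the variant gives no net rescue over empty vector, with partial activity still possible. Before classifying it, compare it with a known catalytically dead, assembly-competent EZH2 at matched expression, and use that control as the zero for activity.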